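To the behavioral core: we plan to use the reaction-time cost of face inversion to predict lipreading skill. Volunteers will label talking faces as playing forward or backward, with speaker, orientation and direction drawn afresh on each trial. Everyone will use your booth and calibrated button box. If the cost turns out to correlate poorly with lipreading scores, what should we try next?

Timing jitter would be most people's suspect, but a shared, calibrated button box takes care of that.

We'd look at how an eye-catching, irrelevant oddity comes and goes while people judge a subtler one. They may confuse the two, and each change may cost them a moment's attention.

Your inversion cost could therefore partly measure how well someone copes with a flipping picture. That could dilute a real relationship, and you might wrongly decide that face processing has little to do with lipreading.

Interleaving can itself make inverted responses several percent slower and tilt upright ones toward "forward", probably because switching is costly and orientation gets attached to the response. The evidence is limited, but with orientation blocked, expect little or no difference in either, and a continuing upright advantage in sensitivity.

We'd therefore change both the schedule and the score. Have us program separate upright and inverted blocks, divided by a break, with half your volunteers in each order. We'll match the clips, shuffle equal numbers of each playback direction within blocks, and collect answers after each clip ends. Since the time cost may largely vanish, correlate lipreading with the upright-minus-inverted difference in d′, allowing for block order.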